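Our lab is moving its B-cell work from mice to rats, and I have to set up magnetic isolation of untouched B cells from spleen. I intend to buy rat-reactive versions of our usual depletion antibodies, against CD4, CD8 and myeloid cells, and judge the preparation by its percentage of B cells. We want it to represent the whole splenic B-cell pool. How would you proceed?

Leave out anti-CD4. Unlike their mouse counterparts, most rat marginal zone B cells are CD4-positive, with close to half matching T cells in brightness. Your beads could capture half or more of them and spare follicular cells, giving a pure but unrepresentative preparation.

Deplete with anti-CD3 or anti-TCRαβ plus anti-CD11b/c, after confirming on unseparated cells that none binds either B-cell subset. Because the loss is predicted from staining alone, check your own recoveries: divide absolute output by input for marginal zone cells (CD45RA-positive, HIS57-bright) and follicular cells separately. Much lower marginal zone recovery signals selective loss.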